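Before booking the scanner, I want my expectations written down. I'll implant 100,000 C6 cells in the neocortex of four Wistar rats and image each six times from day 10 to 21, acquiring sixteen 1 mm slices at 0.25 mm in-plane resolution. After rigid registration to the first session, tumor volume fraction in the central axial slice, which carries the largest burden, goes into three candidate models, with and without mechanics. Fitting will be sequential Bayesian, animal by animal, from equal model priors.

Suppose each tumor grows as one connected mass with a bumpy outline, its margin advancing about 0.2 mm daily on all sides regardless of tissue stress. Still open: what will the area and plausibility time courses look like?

One slice could misrepresent an irregular tumor if growth shifted into lobes outside that plane. With one connected mass advancing equally on all sides, though, the largest section should stay central and representative. Repositioning error is also modest: missing the center of a 3 mm radius tumor by 0.5 mm loses only about 3% of its area. Bumps will add scatter without reversing the trend.

Resolution matters a little for individual intervals. The margin advances roughly 0.4 mm between scans, under two pixels, so single updates may be noisy. The total advance of 2.2 mm spans about nine pixels and will be clear.

Expect area to rise steadily with gentle upward curvature in all four rats, with its square root roughly linear in time. For illustration, a 2 mm starting radius gives about 13 mm² on day 10 and 55 mm² on day 21. Plausibilities will start at one third, may trade places early, and should then tend to favor the model without mechanics, since stress coupling adds nothing to the growth you describe. That preference may remain weak if the mechanical models can fit with negligible coupling. Neighboring slices should tell much the same story.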